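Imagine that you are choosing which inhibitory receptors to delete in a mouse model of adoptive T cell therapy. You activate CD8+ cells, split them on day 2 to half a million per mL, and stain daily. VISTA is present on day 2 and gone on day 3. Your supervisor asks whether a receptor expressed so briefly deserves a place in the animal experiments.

Before crossing it off, notice what happened between those stains: you diluted the cells. Activated mouse CD8+ cells can express VISTA for weeks, yet seeding below roughly three million per mL removes it from their surface within a day. Your time course confounds activation with splitting.

That cutoff rests on one laboratory's work, so test it. Divide one culture between your usual density and at least three million per mL in 96-well plates. Stain against an isotype at 0, 24 and 72 hours. If the dense wells stay positive, keep VISTA as a candidate.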